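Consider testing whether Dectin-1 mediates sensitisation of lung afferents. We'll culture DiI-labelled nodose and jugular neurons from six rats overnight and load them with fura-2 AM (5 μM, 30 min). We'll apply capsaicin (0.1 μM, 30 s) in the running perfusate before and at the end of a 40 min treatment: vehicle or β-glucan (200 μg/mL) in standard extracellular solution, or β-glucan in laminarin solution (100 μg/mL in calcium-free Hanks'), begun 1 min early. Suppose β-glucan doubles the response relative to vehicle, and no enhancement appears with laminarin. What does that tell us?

Fura-2 reports the rise in cytosolic calcium, and with 0.1 μM capsaicin that rise depends overwhelmingly on calcium entering through TRPV1 and voltage-gated channels. Standard extracellular solution supplies roughly 2 mM calcium, against about 100 nM inside the cell. Nominally calcium-free Hanks' supplies only contaminating amounts, roughly 1–10 μM, or some hundreds of times less. A perfused chamber exchanges within seconds to a minute or so, whereas the laminarin arm spends 41 min in this solution and receives its second capsaicin challenge in it.

The calcium needed for the readout is therefore missing in that arm alone. Internal stores cannot make up the difference, because they contribute little at this capsaicin concentration and will have partly drained during the wait. Merely halving the signal would conceal a twofold sensitisation, and the likely loss is roughly 90% or more. The first response, recorded in normal solution, will look healthy, making the second easy to misread as pharmacological inhibition.

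Laminarin might also suppress capsaicin responses itself. However, 100 μg/mL of a polymer of roughly 5 kDa is only about 20 μM, which is osmotically negligible, and there is no strong reason to expect it to halve TRPV1 signalling. That possibility is minor beside the removal of calcium.

The result shows that β-glucan enhances capsaicin responses in these cultures, but it says nothing about Dectin-1. The second response in the laminarin arm should be nearly absent, well below the vehicle response, whether or not the receptor is involved. The experiment should be repeated with laminarin dissolved in the same calcium-containing solution as the other treatments, including a laminarin-only arm. If laminarin then leaves ordinary capsaicin responses intact while preventing their doubling, that would support a role for Dectin-1.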